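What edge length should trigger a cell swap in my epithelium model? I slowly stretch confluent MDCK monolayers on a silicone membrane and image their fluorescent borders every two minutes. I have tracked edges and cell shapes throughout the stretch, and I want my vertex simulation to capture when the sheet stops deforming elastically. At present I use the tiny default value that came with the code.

Most people keep a near-zero cutoff, which assumes without checking that edges shrink smoothly until their ends meet. Slow stretching does not ensure that. Even in dense, confined emulsions, a contact can collapse abruptly while its flat part is about as long as the liquid junction at its end is wide. A model that waits for the ends to touch then yields too late.

That evidence comes from one droplet system, and its numbers cannot be assumed for cells. You can borrow the test, though.

Align many swaps in time and plot edge length leading up to each. If slow shortening gives way to a sharp drop, use the vertex separation at that bend as your candidate cutoff. Shorten your imaging interval and change the stretch rate to see whether the bend moves. Then simulate several cutoffs with your cell size spread and strain amplitude, and see which reproduces the cell elongation at which your sheet yields. This comparison only makes sense if cell shapes relax faster than you stretch.

If you find a finite threshold, don't credit cadherins on that basis alone. Droplets without any adhesion show one too.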